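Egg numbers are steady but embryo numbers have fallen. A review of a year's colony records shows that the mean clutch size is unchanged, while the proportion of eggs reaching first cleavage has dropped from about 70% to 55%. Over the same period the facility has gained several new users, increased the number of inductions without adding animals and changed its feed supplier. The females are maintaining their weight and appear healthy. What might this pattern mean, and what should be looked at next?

The best bet is that egg quality has slipped because the females are getting less rest. More inductions from the same animals must shorten the average interval, and quality can fall while clutch size and weight hold up. The records should separate this from the other two plausible causes.

- Short rest would show as poorer cleavage after shorter intervals, even in experienced hands. Look at individual histories, since favourite or easily caught frogs may be reused well before the average suggests. A laevis female can lay a full clutch again after just a week, so egg counts won't reveal this. Cleavage may be lower in those repeats, though that is less certain, and occasional ones wouldn't explain a fall this large. The fix is at least three months' rest, enforced through individual IDs or dated tanks, with shared clutches or more females to meet demand. If two inductions a week apart before that rest are approved, log the second clutches separately and fertilise about 1.5 times as many eggs from them.

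- Fertilisation technique or sperm quality would show as a drop concentrated among new users or older testes. Check whether testes are being stretched across more sessions, eggs are waiting or getting wet before sperm is added, or people are scoring differently. A motility check, fresh buffers and one demonstrated protocol usually sort this out.

- The feed would show as a gradual decline over the months after the switch, including in well-rested females handled by experienced users. Steady weight doesn't exclude a vitamin or fatty acid shortfall. Compare formulations and storage, and if suspicion remains, return some tanks to the old feed for at least three months.

Start by plotting cleavage for each clutch against days since that female's last induction, then against date, marked by user. Check the temperature and water quality logs for the same period.

If that is ambiguous, have one experienced person fertilise eggs from three or four long-rested and three or four recently used females already due for induction, all with one fresh sperm preparation. Give a newer user half of each clutch. A difference between the female groups implicates rest, while a difference between people implicates technique. If everything is poor despite motile sperm, look to feed, water and the age of the females.

It is worth enforcing the rest period now, since recovery will take a few months to show.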